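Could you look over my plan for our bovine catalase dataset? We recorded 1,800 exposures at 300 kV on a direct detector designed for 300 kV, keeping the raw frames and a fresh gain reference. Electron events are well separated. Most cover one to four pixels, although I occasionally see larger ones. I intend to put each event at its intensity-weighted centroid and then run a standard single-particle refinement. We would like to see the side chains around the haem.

Your detector is running at the 300 kV it was designed for, so centroid counting is the right choice. Centroids become a problem when such a sensor is used at 120–200 kV. Large events are then more common, and their faint outlying charge, probably from backscattering, pulls the centroid off the entry point. In that setting it pays to spread each large event's count evenly over its pixels. At 300 kV, most electrons pass through and leave compact events, so special handling of the remainder offers little.

Go ahead as you intended.

1. Gain-correct the frames and mask known defective pixels.
2. Set a threshold above the readout noise, checking that frames taken with the beam blanked give very few false events.
3. Group connected pixels into events. Confirm that they stay separate in the brightest parts of the field, since overlapping electrons would be counted as one.
4. Calculate each position as x = Σ(I × x_pixel)/ΣI, and likewise for y, where I is the pixel intensity. Add one count there on a sub-pixel grid, regardless of the event's total charge. Avoid spreading all events across their footprints, which discards good positional information and performs worse than centroids.
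5. Sum the counted frames into movie fractions, then run motion correction with dose weighting and estimate the contrast transfer function.
6. Pick and classify the particles, and refine two independent half-sets. Apply catalase's D2 symmetry once the initial map supports it.
7. Report the resolution where the half-map Fourier shell correlation crosses 0.143, allowing for mask effects. Inspect the local resolution and density around the haem before building side chains.

If the pocket is poorly resolved, look first at ice thickness, particle numbers, preferred orientation and residual motion. The occasional large event is normal at this voltage and gives you no reason to change the counting.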